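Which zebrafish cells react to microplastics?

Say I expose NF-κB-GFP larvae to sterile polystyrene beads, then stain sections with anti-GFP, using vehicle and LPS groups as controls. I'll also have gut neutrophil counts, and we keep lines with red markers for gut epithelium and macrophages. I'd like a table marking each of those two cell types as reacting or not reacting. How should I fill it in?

Entering "not reacting" for every unstained cell type could discard a real responder. In reporter mouse lungs, sterile particles can leave staining blank at an exposure that causes inflammation, even when LPS stains well. That hasn't been established for your fish, but it is a reason to measure the response independently of GFP.

1. Choose a harvest time from a time course of neutrophil counts.
2. Dissociate exposed and vehicle larvae from your marker lines, using several independent pools. Sort epithelium and macrophages and check their purity. Whole-larva RNA won't tell you which cells supplied a signal.
3. Run qPCR for zebrafish inflammatory genes such as il1b, tnfa and cxcl8a, plus two stable reference genes.
4. Subtract the mean reference Ct from each target Ct. Take exposed minus vehicle for the same cell type to get ΔΔCt, and report 2^(−ΔΔCt).
5. Include a stimulus that induces these genes in each population.

Give staining and transcripts separate columns. Mark a population as reacting when its genes rise, and write "no induction detected" when they stay flat and its positive control works.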